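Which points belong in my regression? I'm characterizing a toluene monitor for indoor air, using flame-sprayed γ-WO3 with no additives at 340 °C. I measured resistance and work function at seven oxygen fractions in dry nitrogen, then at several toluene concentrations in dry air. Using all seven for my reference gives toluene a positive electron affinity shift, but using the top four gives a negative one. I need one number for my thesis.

I wouldn't report either number yet. A sign that depends on your selection suggests that those seven points don't define a line.

Look at resistance against oxygen fraction, and then at work function against oxygen fraction. A valid reference needs two reversible increases, together with a linear relation between ln R and φ. Your material can fail this by changing direction partway through, however dry the gas. One tentative explanation is that oxygen sticks as molecules and alters the surface dipole. If an SnO2 film behaves normally in your setup, an instrument fault is unlikely, and you should show the oxygen data with no regression.

Your toluene measurements may well be fine, because oxygen never varied during them. Graph ln(R/R_air) against Δφ in eV. If that is straight, m = 1/(slope × 0.053 eV) at your temperature. Make m your thesis number. Roughly one is what depletion-limited conduction predicts, whereas a much smaller value hints at something beyond band bending.

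Dipole effects can still hide within that slope, so give Δχ = Δφ − m_ref·kT·ln(R/R_air) as an interval over reasonable m_ref values, stating that you assume an unchanged bulk.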